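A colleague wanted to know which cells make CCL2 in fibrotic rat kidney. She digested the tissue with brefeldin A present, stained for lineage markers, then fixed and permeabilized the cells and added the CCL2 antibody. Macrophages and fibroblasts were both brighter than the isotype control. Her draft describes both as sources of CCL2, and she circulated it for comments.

The draft claims more than this stain can show. An antibody added after permeabilization reaches the outside of a cell as well as the inside, so a macrophage carrying its neighbors' CCL2 can look like a source. Brefeldin A leaves bound chemokine in place, and the isotype cannot expose it because the staining is specific.

She should repeat the experiment with each digest divided in two. One half gets the antibody while intact and cold, before fixation and permeabilization, and the other gets it afterward. With antibody concentration and settings matched, she should subtract each half's own background from its median intensity. Total minus surface then approximates the internal signal in each population. She also needs qPCR on sorted cells, since macrophages can endocytose CCL2. A population counts as a source when internal protein and transcript agree.

Evidence that capture differs between subsets is narrow, and her surface stain will show whether it matters in kidney. Meanwhile, she should report positive staining in an assay that cannot separate synthesized from surface-bound CCL2.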